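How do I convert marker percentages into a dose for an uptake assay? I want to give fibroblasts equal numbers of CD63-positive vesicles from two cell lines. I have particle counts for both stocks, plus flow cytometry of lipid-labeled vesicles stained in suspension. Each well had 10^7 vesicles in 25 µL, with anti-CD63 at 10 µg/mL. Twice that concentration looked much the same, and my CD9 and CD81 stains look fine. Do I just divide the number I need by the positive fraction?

Best answer: Yes, total vesicles needed = desired positive vesicles ÷ positive fraction. But check that fraction first. CD63 can read about fourfold lower in 25 µL than in 100 µL at the same antibody concentration and vesicle number, which would make your dose about four times too large. Doubling the antibody may not help, and CD9 and CD81 can be unaffected, so neither observation clears you.

Do the following for both lines, since their errors need not match.

1. Start with 10^7 vesicles in 100 µL at 10 µg/mL. Multiplying µg/mL by µL gives nanograms, so this takes 1,000 ng. Mix for 45 minutes at room temperature in the dark.
2. Most importantly, compare 25 with 100 µL, crossing inputs of 2.5 × 10^6 to 10^7 vesicles with 2.5–20 µg/mL antibody. Include an isotype at every concentration, because background can climb with dose.
3. Remove free antibody with a 300 kDa filter. If you fix, do it after staining, since prior fixation can lower apparent CD63.
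4. Trigger on the lipid dye, hold aborted events below 5%, and check that counts follow dilution. Positives should vanish with detergent and be rare with antibody alone.
5. Pick the cheapest condition where extra antibody, extra volume and fewer vesicles all fail to increase the percentage positive. Intensity can stay flat while that percentage moves, so do not judge by brightness.
6. If cost matters, reduce vesicles and volume together and confirm agreement with the larger reaction.

Then calculate each dose from the fraction measured under your chosen condition.

The cause of the effect is unsettled, and these starting amounts come from one melanoma line and one CD63 antibody. Even 100 µL may leave some CD63 unlabeled, so describe your dose as detectably positive vesicles.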